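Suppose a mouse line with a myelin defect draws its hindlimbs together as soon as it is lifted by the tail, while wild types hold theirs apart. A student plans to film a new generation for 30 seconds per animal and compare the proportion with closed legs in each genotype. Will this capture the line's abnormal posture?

Let closure begin at time t, and let filming end at time T. Provided controls stay spread, the video can show a difference when t is less than T.

In mildly neuropathic L-MPZ heterozygotes, t tends to be minutes. A T of 30 seconds would therefore probably miss them, which motivates six-minute recordings for subtle phenotypes.

Here the legs close on lifting, so t is approximately zero and the condition is already met. Raising T would only cost time and stress the mice. The student should film for 30 seconds and compare the proportions as planned.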